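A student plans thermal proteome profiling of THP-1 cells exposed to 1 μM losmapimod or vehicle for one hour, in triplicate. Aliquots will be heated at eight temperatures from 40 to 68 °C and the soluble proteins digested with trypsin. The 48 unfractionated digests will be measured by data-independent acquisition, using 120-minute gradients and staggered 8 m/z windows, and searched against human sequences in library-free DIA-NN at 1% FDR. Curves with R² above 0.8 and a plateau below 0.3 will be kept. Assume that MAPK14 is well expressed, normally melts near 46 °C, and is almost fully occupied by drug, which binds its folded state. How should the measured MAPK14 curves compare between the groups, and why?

The losmapimod curve should lie to the right of the vehicle curve. Binding to folded MAPK14 stabilises it, so more heat is needed to unfold and aggregate it. With almost full occupancy, nearly the whole population should be protected.

This could be missed if the measurement failed to yield usable curves. Data-independent acquisition produces mixed fragment spectra, and without a measured library one might worry about missed or poorly quantified peptides. However, DIA-NN predicts spectra and retention times from sequence, while the long gradients and narrow, staggered windows limit interference. The proteins at risk are mainly scarce ones with few detectable peptides. Well-expressed MAPK14 should supply several, and both groups are searched in the same way. Its signal may fade at the highest temperatures, but by then the transition has been recorded. Eight evenly spaced temperatures give 4 °C steps, covering both a 46 °C midpoint and a substantially higher one, with room to plateau below 0.3. Both curves should therefore pass the filters.

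The expected shift holds. Vehicle samples should lose half their soluble MAPK14 near 46 °C, whereas treated samples should retain more at intermediate temperatures, especially around 48–52 °C, before both fall towards baseline. The exact shift cannot be calculated from occupancy alone, but a rough expectation is a melting temperature several degrees higher across the three replicates, reflecting engagement of MAPK14 by losmapimod in the cells.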